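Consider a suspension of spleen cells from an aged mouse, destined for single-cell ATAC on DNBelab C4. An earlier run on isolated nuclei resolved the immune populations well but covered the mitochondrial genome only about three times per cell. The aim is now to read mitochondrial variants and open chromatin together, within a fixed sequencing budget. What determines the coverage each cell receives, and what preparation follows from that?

Fix whole cells in 1 mL of ice-cold absolute methanol for 10 minutes, then wash, permeabilize with 0.1% NP-40, rewash and tagment. Mitochondria are cytoplasmic, so cells must stay whole. Their fragments must then amplify to be read, giving:

Depth = mapped pairs per cell × mitochondrial fraction × usable bases per pair × nonduplicate fraction / mitochondrial genome length.

At fixed cost, depth therefore follows mitochondrial fraction. On C4, expect about half with methanol but under a fifth with customary formaldehyde, whose crosslinks may block polymerase. That mechanism is unproven and the evidence slim, so measure your own fraction first.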